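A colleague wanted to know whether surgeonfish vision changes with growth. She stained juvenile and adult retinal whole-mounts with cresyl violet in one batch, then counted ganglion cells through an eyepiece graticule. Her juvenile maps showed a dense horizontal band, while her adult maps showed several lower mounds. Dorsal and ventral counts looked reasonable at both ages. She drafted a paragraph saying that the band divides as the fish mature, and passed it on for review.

The adult pattern should be treated as a suspected preparation artefact. Thick vitreous can be hardest to remove over the central band, where it weakens staining and may hide half to two thirds of the cells at the peak. If adult eyes were harder to clean, that alone could mimic development. Neither a shared dye bath nor sensible peripheral counts would rule it out.

The deciding step is to compare staining along each meridian with that slide's periphery. Well-coloured cells with space between them are truly sparse. Faint regions are missing data, and a retina with faint regions over the likely band must be replaced, as follows.

1. Collect spare eyes at both ages, and measure each lens radius.
2. Clear the vitreous thoroughly without scraping the cell layer. Go back over the centre and meridian, and note any remnants.
3. Mount ganglion side up, dry overnight in formalin vapour, and stain.
4. Repeat the staining comparison before counting anything.
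5. Count about 200 sites, aiming for a coefficient of error below 0.1, then resample the peak at half the grid size.
6. Include displaced amacrine cells if they cannot be distinguished, and state this. A uniform deduction tends to understate the peak.
7. Take focal length f as 2.55 times the lens radius in millimetres, and find a = arctan(1/f) in degrees. With peak density D in cells/mm², acuity is √D/(2a) cycles/degree.
8. Compare with cone maps and with relatives of similar size. Shallow reef fish typically fall within 4–27 cycles/degree, and behavioural acuity above the anatomical figure suggests missed cells.

The maps alone cannot establish that vitreous is responsible. If the mounds recur in clean, uniformly stained adult retinas, she has grounds to report them.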